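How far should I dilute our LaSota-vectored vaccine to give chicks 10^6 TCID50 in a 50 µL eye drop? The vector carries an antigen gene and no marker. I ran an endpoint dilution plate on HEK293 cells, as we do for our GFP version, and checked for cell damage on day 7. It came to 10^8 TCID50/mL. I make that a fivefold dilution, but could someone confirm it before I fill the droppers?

Your arithmetic is right, but recheck the titer first. On HEK293, a vaccine construct may cause only scattered rounding even when the GFP version reads clearly. Missed wells lower the titer, so you could give more than you intend. Retitrate the vaccine on adherent Vero cells in serum-free VP-SFM with 1 µg/mL TPCK-trypsin. On days 4 and 7, score aggregates or monolayer disruption absent from trypsin-treated mocks. Evidence across constructs is limited, so run HEK293 alongside to measure your own gap. Then divide the Vero titer by 2 × 10^7 TCID50/mL to get your dilution factor.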